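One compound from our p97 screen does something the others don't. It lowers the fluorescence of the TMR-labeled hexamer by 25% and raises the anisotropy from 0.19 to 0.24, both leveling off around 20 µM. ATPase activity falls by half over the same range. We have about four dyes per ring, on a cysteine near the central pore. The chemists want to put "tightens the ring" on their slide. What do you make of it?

I'd keep "tightens the ring" off the slide. My best bet is a local change around the dye, perhaps direct compound contact, since a shorter lifetime or restricted motion raises anisotropy. Closer dyes should increase homo-FRET and lower anisotropy, although dark dimer formation could still give your result. Loosening could too, by reducing homo-FRET while freeing short-linked dyes to stack.

- Titrate rings labeled at about 0.3 dyes per hexamer. If both changes persist, they don't require neighboring dyes.
- Measure lifetimes at both labeling levels. If lifetimes and sparse anisotropy stay constant, your rise suggests less homo-FRET.
- Compare absorbance spectra, subtracting the compound. A growing 520 nm shoulder supports dye stacking, which needn't mean closer sites.
- Titrate cysteine-quenched TMR to check for direct interference, and repeat the ATPase assay on unlabeled p97 with 0.01% Triton to check for compound aggregation.

If the effect needs multiple dyes, test tightening versus loosening by cryo-EM. For now, write "inhibits ATPase activity and alters a pore-proximal probe's environment."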